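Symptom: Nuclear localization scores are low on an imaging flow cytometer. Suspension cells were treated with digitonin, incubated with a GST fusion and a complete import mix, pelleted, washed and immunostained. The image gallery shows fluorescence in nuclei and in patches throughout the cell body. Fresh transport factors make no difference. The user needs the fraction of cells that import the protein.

Most people add washes, but cargo stuck to cytoplasmic remnants can survive them and keep scores low. Instead, include 0.01% Triton X-100 during import. Nuclei can remain sealed to antibodies at this concentration, and it may clear background slightly better than 1% BSA. Evidence is limited, so compare both with unblocked samples on your instrument. Verify that fully processed nuclei exclude a cargo-sized dextran and a PARP antibody applied without extra detergent, using 0.25% Triton as the positive control. If they leak, reduce Triton or use 10 mg/mL BSA.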